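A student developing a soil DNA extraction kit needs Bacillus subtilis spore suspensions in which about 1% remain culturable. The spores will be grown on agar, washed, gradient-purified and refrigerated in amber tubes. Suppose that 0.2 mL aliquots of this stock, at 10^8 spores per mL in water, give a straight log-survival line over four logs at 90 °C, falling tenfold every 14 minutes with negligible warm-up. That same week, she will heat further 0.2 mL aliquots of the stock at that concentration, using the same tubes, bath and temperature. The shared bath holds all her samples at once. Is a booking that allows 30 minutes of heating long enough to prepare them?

Getting to 1% takes two tenfold reductions, which at 14 minutes each comes to 28 minutes. The full 30 would leave about 0.7%. That leaves little spare time, so we should ask what would have to be true for her to finish the booking with far too many survivors.

We are leaning hardest on the idea that killing starts immediately and continues at one rate. Spores could plausibly do otherwise. Heat can activate dormant ones and produce an early shoulder, while clumps or a resistant minority can produce a tail. Had we been handed only a decimal reduction time, either might matter. But her line is straight over four logs, and the target sits in the middle of that measured range. Any shoulder or tail large enough to spoil the timing would already have shown itself.

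Could the spores have changed since the calibration? Resistance does vary with sporulation conditions, but this is the same stock, and purified spores refrigerated in water should change very little within a week. Washing and gradient purification also leave little nutrient to trigger germination. The volume, concentration, tubes and bath all match, so even a steady error in the bath's temperature reading is built into the 14 minutes.

That leaves the load. A set of 0.2 mL aliquots takes up very little heat compared with what a water bath holds, and they all fit at once, so she needs no second run. Nor is the target delicate, since a minute either side of 28 gives roughly 1.2% or 0.85%, both of which serve her purpose.

Yes, we can be confident that the booking is long enough. She should heat the aliquots together for 28 minutes and cool them as she did for the survival curve, expecting about 1% to remain culturable.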